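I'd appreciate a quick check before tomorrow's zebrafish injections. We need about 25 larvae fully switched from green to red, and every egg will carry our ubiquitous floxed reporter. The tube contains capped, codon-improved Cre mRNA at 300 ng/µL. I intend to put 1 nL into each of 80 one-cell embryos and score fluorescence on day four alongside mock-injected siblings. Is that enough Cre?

Yes, go ahead. Picogram doses fall short when Cre is injected as TAT-Cre protein, which is never replenished and needs about 1 ng. Your tube holds mRNA, which the embryo translates repeatedly, so there is no reason to raise the amount.

Your 1 nL delivers 300 pg, a suitable dose for this transcript. Expect roughly half the injected embryos to end up both healthy and completely switched, so 80 should comfortably cover your 25. Keep the RNA on ice, and count only larvae with uniform red and no remaining green.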